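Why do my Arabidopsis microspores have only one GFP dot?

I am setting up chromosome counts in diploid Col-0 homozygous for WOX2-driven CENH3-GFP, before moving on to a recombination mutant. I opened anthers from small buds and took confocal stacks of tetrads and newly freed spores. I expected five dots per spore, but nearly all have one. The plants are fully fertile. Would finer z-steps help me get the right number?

Move to older buds and score late uninucleate microspores, the swollen, vacuolate ones with one decondensed nucleus. WOX2-driven labeling only starts then, so finer steps will not help in younger cells.

Your lone dot is probably autofluorescence. Even nontransgenic meiocytes, tetrads and young spores have it until the mid-uninucleate stage.

Reports from different labs are mixed, so check a range of bud ages against wild type under the same settings. Where the wild-type dot is gone and reporter dots are distinct, count through entire nuclei, skipping mitotic doublets. Most should show five.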